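Anyone regrowing enamel would assume that a richer mineral solution repairs it faster. From my reading, it can instead bury the tooth in disordered deposits, probably because precipitation outruns the coating meant to guide growth. Slow-depositing artificial saliva allows orderly crystals.

The same shape turns up in ultraviolet mutagenesis. Some environmental bacteria look unresponsive at the customary high dose, yet produce plenty of mutants at a low one, probably because more survive to be counted. In both, the useful output peaks well short of maximum force.

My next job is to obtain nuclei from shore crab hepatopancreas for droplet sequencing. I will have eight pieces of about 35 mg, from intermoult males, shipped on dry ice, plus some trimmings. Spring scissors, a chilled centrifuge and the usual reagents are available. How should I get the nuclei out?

I have to choose how hard to treat something that must emerge intact, and past some point extra treatment will cost more than it recovers. Lysis is my mineral concentration or lamp dose. If I start high, I could destroy nuclei and mistake their absence for poor release.

The nearest guide is frozen shrimp hepatopancreas, where thawing in salt-Tris buffer releases nuclei unaided and standard Tween-20 can spoil them, probably through direct exposure. I only suspect this of crab, so the trimmings go first. I'll thaw them in cold detergent-free buffer, mince for one minute, pipette for one minute, and use 40 µm then 20 µm strainers. I'll consider detergent only if staining shows nuclei still inside cells.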